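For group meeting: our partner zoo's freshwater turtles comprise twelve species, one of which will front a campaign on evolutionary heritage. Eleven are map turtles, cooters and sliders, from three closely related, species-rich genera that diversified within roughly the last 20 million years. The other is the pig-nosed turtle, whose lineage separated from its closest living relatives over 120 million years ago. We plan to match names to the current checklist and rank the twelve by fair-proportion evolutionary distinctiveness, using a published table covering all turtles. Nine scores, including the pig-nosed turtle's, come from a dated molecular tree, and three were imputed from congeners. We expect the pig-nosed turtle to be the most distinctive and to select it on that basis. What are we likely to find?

The selection depends on whether anything in the scoring could lift one of the eleven other turtles above the pig-nosed turtle. Fair proportion divides each branch's length equally among its living descendants and sums those shares for each species. As the sole survivor of its lineage, the pig-nosed turtle keeps its entire terminal branch, giving it more than 120 million years before any deeper share is added.

The map turtles, cooters and sliders can each collect at most about 20 million years from their recent radiation, and usually less. Their older branches are shared widely. Even a further 100 million years divided among only ten species would add just ten, and the deepest branches, shared across much of the turtle tree, add little. Their scores should be a few tens of millions of years at most.

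The three imputed scores are obtained differently from the other nine and are less certain. However, all three belong to the young genera, so any placement among their congeners is subject to the same ceiling. The expected winner's score comes directly from the dated tree. Imputation could shuffle the lower ranks, but cannot plausibly close the gap.

Taxonomic changes are similarly limited. Species boundaries in sliders and cooters are debatable, but lumping or splitting a few would not create an ancient isolated lineage, and checklist matching handles synonyms. Scoring only the zoo's collection would distort how branches are shared, which the table covering all turtles avoids. Dating error would have to alter the relative ages severalfold to matter. Finally, the metric suits the purpose, since the campaign concerns evolutionary heritage.

The pig-nosed turtle should rank first by a wide margin, probably severalfold, with the other eleven clustered far below. I recommend carrying out the ranking as planned and selecting it to front the campaign.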